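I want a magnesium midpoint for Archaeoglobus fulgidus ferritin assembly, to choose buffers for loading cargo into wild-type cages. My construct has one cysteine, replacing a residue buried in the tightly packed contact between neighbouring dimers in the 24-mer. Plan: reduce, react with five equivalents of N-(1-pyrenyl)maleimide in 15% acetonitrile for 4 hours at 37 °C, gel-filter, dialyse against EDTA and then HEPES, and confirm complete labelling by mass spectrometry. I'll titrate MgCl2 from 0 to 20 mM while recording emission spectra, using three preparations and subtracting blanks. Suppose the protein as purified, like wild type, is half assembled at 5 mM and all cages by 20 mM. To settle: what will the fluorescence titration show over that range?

The signal depends on dimers carrying pyrene into a cage, so the label's position matters at each step. In dissociated protein the cysteine is exposed and can react. Gel filtration removes free dye, dialysis removes magnesium and then EDTA, and mass spectrometry confirms attachment. None of this shows that the product still assembles, and the 5 mM midpoint belongs to the protein before labelling.

On adding magnesium, each adduct, roughly 300 Da and larger than a tryptophan side chain, must fit into a tightly packed contact. Pyrene stacking could conceivably stabilise a roomy interface, but here a clash is much more likely. Even a modest penalty is repeated at all 24 sites, and complete labelling leaves no unmodified dimers to assemble. The protein would remain as dimers or form irregular aggregates, whose excimer emission could be mistaken for cages.

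The titration will therefore most likely show pyrene monomer bands near 375 and 395 nm with little change from 0 to 20 mM, and no transition at 5 mM. Any weak or late rise would describe the modified protein. Size exclusion of labelled and unlabelled protein at 20 mM MgCl2 would confirm the block. Loading buffers should be chosen by titrating unlabelled wild type with light scattering or size exclusion.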